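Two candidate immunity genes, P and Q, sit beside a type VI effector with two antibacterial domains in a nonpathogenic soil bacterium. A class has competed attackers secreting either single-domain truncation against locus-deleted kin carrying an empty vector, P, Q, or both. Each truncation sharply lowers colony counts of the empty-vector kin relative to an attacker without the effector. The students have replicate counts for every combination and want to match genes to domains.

A final colony count reflects the starting number, growth, and the fraction surviving attack. Taking logarithms makes these contributions additive, so subtracting from a matched control isolates the loss caused by a domain.

For domain d and prey genotype g, define the loss as L(d, g) = mean log10 count with the effector-free attacker − mean log10 count with the attacker delivering d.

An immunity gene reduces that loss, so its protection is R(d, g) = L(d, empty vector) − L(d, g).

This can reveal a partner only when unprotected prey suffer a loss. Sometimes a delivered, functional domain spares its own species even after immunity is deleted. Both terms are then near zero, and mapping requires a susceptible second species and an attacker cleared of other antibacterial effectors.

Here, each truncation kills unprotected kin, so protection is measurable for both domains with the existing plates. Calculate R for P and Q against each truncation, with uncertainty from the replicates. Assign a pair wherever one gene protects and the other does not. Once both pairs resolve, no second species is needed.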